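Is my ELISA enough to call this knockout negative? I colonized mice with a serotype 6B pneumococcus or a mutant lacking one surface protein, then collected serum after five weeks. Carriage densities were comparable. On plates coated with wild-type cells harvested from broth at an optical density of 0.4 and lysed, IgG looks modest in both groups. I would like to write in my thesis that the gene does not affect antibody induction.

Try a second coating before you write that. Carriage antibodies often bind weakly to broth lysate because the bacteria that induced them were growing as biofilms, and this can flatten a real difference.

Grow your wild type undisturbed in polystyrene dishes for 24 hours. Verify good biofilm formation with crystal violet on a spare dish, and include a better former if needed. Lyse washed adherent cells and broth cells identically, coat each at 2 µg/mL, and rerun everything with naive sera. If the groups match on both, your negative result is much more convincing.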